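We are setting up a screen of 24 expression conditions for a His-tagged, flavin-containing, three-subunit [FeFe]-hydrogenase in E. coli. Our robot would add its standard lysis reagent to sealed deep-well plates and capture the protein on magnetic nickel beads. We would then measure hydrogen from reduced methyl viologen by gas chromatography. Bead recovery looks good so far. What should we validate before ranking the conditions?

Validate the lysis. Beads capture inactive hydrogenase too, and detergent reagents can leave so little activity in a multisubunit enzyme that every condition looks poor.

Divide one pellet in two. Give both halves 1 mM dithiothreitol and 2 mM flavin mononucleotide, use nitrogen-saturated solutions, and flush with argon. Treat one half with the robot's reagent. Sonicate the other in 50 mM Tris-HCl at pH 7.5, 150 mM NaCl and 25 mM imidazole, matching lysozyme and DNase I between halves. Start near 20% amplitude with alternating 5-second pulses and pauses, stay below 10 °C, and finish when no more protein is released. Those gas precautions can preserve activity despite the open vessel.

Purify both identically and compare hydrogen produced per minute per milligram. Keep the reagent only if it performs comparably. Otherwise, sonicate the whole screen, even at lower throughput. The warning derives from one enzyme, and single-subunit HydA1 and CpI tolerate BugBuster, so let your own comparison decide.

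Finally, some hydrogenases reportedly deteriorate faster without fresh dithionite. Check bead compatibility, then test both ways over your expected queue time.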